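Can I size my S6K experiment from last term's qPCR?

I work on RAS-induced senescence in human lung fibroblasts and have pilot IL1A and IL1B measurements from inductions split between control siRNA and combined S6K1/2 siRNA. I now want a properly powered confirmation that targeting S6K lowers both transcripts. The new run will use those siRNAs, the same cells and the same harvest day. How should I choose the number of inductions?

Most people would start with the pilot's effect size, and you should too. That goes wrong when knockdown data are used to predict LY2584702, which suppresses phospho-S6 but reduces IL1A and IL1B far less than depletion does. You are predicting knockdown from the same knockdown, so that mismatch is absent.

For each gene, take the mean paired ΔCt difference δ and the standard deviation s of those differences. About 9.5(s/δ)² + 3 inductions gives 80% power at two-sided α = 0.025. Use the larger answer, with the usual margin for pilot uncertainty.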